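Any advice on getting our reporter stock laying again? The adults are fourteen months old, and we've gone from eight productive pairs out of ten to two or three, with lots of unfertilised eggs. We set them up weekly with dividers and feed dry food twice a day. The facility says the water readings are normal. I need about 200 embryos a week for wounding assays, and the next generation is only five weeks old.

Age is the likeliest cause, and the unfertilised eggs make me suspect the males.

1. Cross reporters of each sex to wild types aged four to eight months. This shows which sex is failing and often restores supply. Heterozygotes give half fluorescent embryos, so aim for 500 eggs.
2. Add daily live brine shrimp, and allow two to three weeks for improvement.
3. Rotate two groups fortnightly, using two females per male in sloped, shallow tanks. Keep track of proven layers, and retire thin or eggbound fish.

If outcrosses also fail, check for lights on at night, request a health check and borrow embryos or try IVF. Meanwhile, keep the juveniles at about five per litre with three feeds daily, and they could be laying in six to eight weeks.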